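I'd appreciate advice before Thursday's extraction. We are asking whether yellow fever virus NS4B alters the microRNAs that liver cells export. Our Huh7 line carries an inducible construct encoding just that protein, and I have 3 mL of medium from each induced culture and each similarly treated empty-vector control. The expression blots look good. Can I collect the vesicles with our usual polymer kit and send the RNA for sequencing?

Yes, use the kit as normal. Flavivirus samples need heating with RNase when the cultures release virions, which join the vesicle pellet and contaminate its RNA. Cells expressing NS4B alone have neither a viral genome nor the structural proteins to make those particles, so that treatment would risk cargo without removing any virus. Clarify your medium, precipitate according to the kit instructions, and lyse the drained pellets in strong denaturant. Handle the empty-vector controls alongside them, then compare the microRNA counts in your usual way.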